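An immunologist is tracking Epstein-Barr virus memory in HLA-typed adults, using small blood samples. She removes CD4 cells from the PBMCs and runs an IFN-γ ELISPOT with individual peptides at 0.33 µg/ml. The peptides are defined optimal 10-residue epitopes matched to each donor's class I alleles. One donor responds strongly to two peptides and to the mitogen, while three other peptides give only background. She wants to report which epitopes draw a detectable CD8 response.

The spot count depends on how many specific cells are plated and what fraction of them see enough peptide on class I molecules to respond. A blank well therefore means either few responders or poor presentation.

Poor presentation is a real concern with overlapping 18-mers. They are longer than the class I groove normally accommodates and supply the epitope inefficiently. CD8 assays need about 3.3 µg/ml of each, and a true response can disappear at the 0.33 µg/ml that suits CD4 cells.

Her peptides, though, are optimal 10-mers. They bind directly without trimming and generally remain active at the lower concentration. The donor has the matching alleles, and the positive wells show that the cells function. Peptide length thus gives no reason to doubt the blanks, and the ordinary reading follows.

She should keep her dose and calculate net spots as the mean in peptide wells minus the mean in negative wells. After scaling to cell input and applying her preset positivity threshold, she can report two responses detected and three below the detection limit.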